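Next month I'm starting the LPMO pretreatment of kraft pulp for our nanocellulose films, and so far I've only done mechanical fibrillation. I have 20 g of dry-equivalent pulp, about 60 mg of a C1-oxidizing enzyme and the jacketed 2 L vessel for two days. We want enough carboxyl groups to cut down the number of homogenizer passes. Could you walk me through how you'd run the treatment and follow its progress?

I'd run the pulp at 2% consistency, so 1 L total, in 50 mM phosphate or Bis-Tris at pH 6 to 6.5 and 40 °C, unless your enzyme prefers otherwise. Start with 40 mg of copper-loaded, desalted enzyme and reserve the rest. Beforehand, try 0.5 g pulp portions at 1, 2 and 3 mg/g, plus a control without enzyme, to check the dose.

Soak, disintegrate and wash the pulp, using never-dried material if available. Mix in the enzyme for 30 minutes with an overhead stirrer, then start with fresh 1 mM ascorbate. Keep the headspace open to air and all the pulp moving, diluting if necessary. Avoid sparging, which causes foaming. Check the pH and, unless the reaction has stalled, add another 0.5 to 1 mM ascorbate at about 8 and 24 hours. Gallic acid lasts longer but can tint your films.

Sample at 0, 2, 4, 8, 24 and 44 hours, filter immediately, and follow soluble oxidized sugars by HPAEC-PAD. If they level off, test small portions with enzyme alone, ascorbate alone and both, and add your reserve only if enzyme helps. Include ascorbate with it only if that beats enzyme alone, since enough may remain and a surplus can lower the yield, probably through peroxide damage. If the reaction is merely slow, feeding hydrogen peroxide at 25 to 50 µM per hour can speed it up, but trial this first because excess destroys the enzyme.

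Soluble products only show activity, so measure fibre carboxyls by conductometric titration on washed starting and final pulp, allowing about 0.5 g per replicate. Expect gains of tens of µmol/g, far below TEMPO oxidation. Fibrillation can still improve because the enzyme also nicks the chains.

Finish by heating to 90 °C for 15 minutes, washing, and adjusting to pH 8 at low salt so the charged fibres swell. Homogenize alongside a control treated without enzyme, comparing turbidity or microscopy after each pass. Set aside that control pulp first and scale the batch accordingly. If you save too few passes, add light refining beforehand or a small endoglucanase dose, accepting that the latter may cost film strength.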